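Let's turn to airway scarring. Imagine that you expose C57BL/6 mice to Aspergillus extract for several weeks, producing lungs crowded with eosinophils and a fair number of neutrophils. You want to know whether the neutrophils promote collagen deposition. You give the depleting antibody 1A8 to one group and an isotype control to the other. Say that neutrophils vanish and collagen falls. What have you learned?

So far, you have learned that anti-Ly6G treatment reduces collagen. To name the cell, you need to know what else went missing. There are eosinophil-rich lungs in which 1A8 depletes eosinophils too. We don't know whether that extends to this strain and allergen, which is why you count.

How you count matters. Many people begin by setting aside everything Ly6G-positive, but eosinophils can show dim or moderate Ly6G staining, and those would never reach your eosinophil gate. So define your populations without it. Look for CD11b and Siglec-F, low CD11c and high side scatter, and examine a cytospin to be sure of the cells. Then compare eosinophils per lung between the groups.

Are they unchanged? Your neutrophil interpretation is reasonable. Are they down? Deplete eosinophils separately with anti-CCR3, against its own isotype, and show that you have kept the neutrophils while removing at least as large a share of eosinophils as 1A8 did.

If collagen falls again, eosinophil loss might explain both experiments, and you would next try 1A8 in mice that have no eosinophils. If collagen stays put, you have your support for a neutrophil contribution.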